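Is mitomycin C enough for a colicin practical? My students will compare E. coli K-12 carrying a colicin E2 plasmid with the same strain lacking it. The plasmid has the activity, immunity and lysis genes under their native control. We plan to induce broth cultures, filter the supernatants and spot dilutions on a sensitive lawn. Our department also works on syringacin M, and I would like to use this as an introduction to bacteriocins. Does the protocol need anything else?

Go ahead and induce with mitomycin C as planned. Induction can fall short when a bacteriocin has no ready way out of the cell. That is the likely trouble with syringacin M, which has no known dedicated lysis gene and shows suppression after mixed cultures are dried and regrown. Your plasmid carries a lysis gene, so the SOS response drives both production and release, and no drying is needed. Report the greatest dilution that clears the lawn, and treat the plasmid-free culture identically to control for mitomycin C carryover.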